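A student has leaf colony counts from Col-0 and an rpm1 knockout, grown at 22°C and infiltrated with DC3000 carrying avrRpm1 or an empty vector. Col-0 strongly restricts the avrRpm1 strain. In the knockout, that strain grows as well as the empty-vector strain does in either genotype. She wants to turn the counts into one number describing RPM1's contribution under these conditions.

Each count reflects the starting inoculum multiplied by whatever growth the leaf permits, so fold reductions become subtractions on a log10 scale. Let E be the mean log count with empty vector and A the mean with effector. Then E − A measures effector-triggered protection. In wild type, this includes everything the receptor and any backup achieve together. In the knockout, it measures the backup alone. The receptor's nonredundant contribution is therefore:

C = (E − A) in wild type − (E − A) in the knockout.

A strong backup pushes C toward zero even for an important receptor. This can happen with RPS4 in Col-0, where the knockout resists at 22°C, partly through SNC1, yet turns fully susceptible at 24°C. RPS4 is thus best measured near 24°C. Laboratories disagree on that effect, so anyone facing such a null should check both temperatures themselves.

Here, the effector makes no difference to growth in the knockout. The second term is about zero, so no backup is hiding anything and a warmer run is unnecessary. She should calculate C from her existing counts and report it, with its uncertainty, for Col-0 at 22°C.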